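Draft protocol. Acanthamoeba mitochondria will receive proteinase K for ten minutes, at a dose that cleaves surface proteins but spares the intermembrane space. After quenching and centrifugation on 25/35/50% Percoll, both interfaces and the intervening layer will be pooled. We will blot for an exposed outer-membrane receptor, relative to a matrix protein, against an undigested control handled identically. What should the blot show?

Comments. Surface digestion ahead of a density separation can move particles by detaching lighter material. These mitochondria do drop, intact, from 25%/35% to 35%/50%, probably through losing buoyant membrane fragments. That distorts a result when the move takes them outside the collected region. Your pool spans both positions, and the receptor is measured against a protein in the same organelle, so the answer is unaffected. Expect the full-length receptor to fade while the matrix signal persists, and proceed as drafted.

1. Stop digestion on ice with 0.5 mM PMSF, and wash.
2. Spin the gradients at 42,000 g for 60 minutes at 4 °C.
3. Wash and blot each pool, which contains the mitochondria whichever interface they reach.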